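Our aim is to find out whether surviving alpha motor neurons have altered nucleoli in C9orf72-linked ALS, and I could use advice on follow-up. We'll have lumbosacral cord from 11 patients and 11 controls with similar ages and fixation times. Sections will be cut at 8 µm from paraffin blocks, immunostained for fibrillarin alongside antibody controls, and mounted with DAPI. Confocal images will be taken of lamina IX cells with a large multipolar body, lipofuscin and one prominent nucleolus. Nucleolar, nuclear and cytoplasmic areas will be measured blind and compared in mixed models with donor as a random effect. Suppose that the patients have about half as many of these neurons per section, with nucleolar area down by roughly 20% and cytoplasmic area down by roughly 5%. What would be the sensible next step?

Nucleolar size tends to scale with cell size, so the cytoplasmic measurement tells you whether you are comparing similar neurons. With half the neurons lost, the patient sample might have shifted towards small gamma cells. However, your criteria favour alpha neurons, and gamma cells are so much smaller that including enough to lower nucleolar area by 20% should lower cytoplasmic area by far more than 5%. Assuming the donor-level model supports the difference, I would accept that surviving alpha motor neurons have disproportionately small nucleoli.

The sensible next step is to ask which pathology accompanies the shrinkage. On further sections from the same blocks, combine fibrillarin with staining for TDP-43 or dipeptide repeat proteins such as poly(GR), and with FISH for repeat RNA foci. Compare affected and unaffected neurons within each patient, keeping the blinding and donor random effect and including cell area as a covariate. Dipeptide inclusions are sparse in spinal motor neurons, so prioritise TDP-43 and foci. Shrinkage in neurons with normal TDP-43 would suggest an earlier or independent change.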